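In the lungs of FVB/n mice, NK1.1 is highest on the "wrong" γδ T cells. People use this surface marker to sort interferon-γ producers, as established in C57BL/6J mice, but in FVB/n they would probably get mostly IL-17 producers. The reason is unknown. My note from this reading is that a convincing stain doesn't establish whose surface it is on once the setting changes.

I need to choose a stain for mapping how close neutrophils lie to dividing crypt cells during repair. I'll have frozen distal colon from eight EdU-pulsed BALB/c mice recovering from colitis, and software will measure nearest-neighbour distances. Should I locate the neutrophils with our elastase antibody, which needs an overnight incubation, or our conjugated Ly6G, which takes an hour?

Either way, I'd be letting an imported marker name every point on the map. If it labels something else locally, I'll attribute that cell's position to a neutrophil. Ly6G corresponds to NK1.1, with a change of organ in place of strain, though I can't claim a common mechanism.

Here the other bearer is established. Distal colonocytes strongly express Ly6G RNA and protein, inflamed or not, while proximal epithelium scarcely does. They belong to the same sheet as my dividing cells, so I could invent an intimate association between neutrophils and regenerating epithelium.

I'll take the overnight elastase stain, and add EpCAM and DAPI. Only elastase-positive, EpCAM-negative cells will get neutrophil coordinates. I'll inspect those touching crypts myself, verify lobed or ring-shaped nuclei in a subset, and first try healthy distal colon, where the neutrophil map should be nearly blank.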